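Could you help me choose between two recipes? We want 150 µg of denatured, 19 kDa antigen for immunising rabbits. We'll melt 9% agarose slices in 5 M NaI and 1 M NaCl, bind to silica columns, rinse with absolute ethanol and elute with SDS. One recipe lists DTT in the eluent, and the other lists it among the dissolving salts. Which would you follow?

Your recipes differ in whether an additive arrives before or after the sample gets hot. That matters whenever heating can cause a change that is easier to prevent than to undo, especially if the changed material is then fixed to a surface.

Your antigen may oxidise into aggregates during melting, though that mechanism is unproven. Under the first recipe it will bind, much of it will apparently stay bound, and you'll be short of material for boosts.

Follow the second. Failed elution appears to be the main loss, and even 2% DTT in the eluent doesn't cure it. Add fresh DTT to about 1% before heating, keep those salt concentrations, and stop warming once the gel dissolves. As your antigen is under 25 kDa, also bring the mixture just below pH 5 for a modest gain in binding.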